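A T7 expression plasmid is meant to make protein in bacteria that supply T7 RNA polymerase. In a strain without that enzyme, it ought to be silent. Nevertheless, a high-copy version can produce more of a scarce protein than the cell normally contains, possibly because the host's own polymerase transcribes it.

A standard mixture of glutamate-receptor drugs is meant to cut off rod and cone signals in isolated mouse retina. Part of the pathway reporting darkness can keep working, probably through incompletely blocked receptors, and its output is easily credited to another light sensor.

The mechanisms differ, but in each case a supposedly inactive system does enough to change the result.

**Worked case**

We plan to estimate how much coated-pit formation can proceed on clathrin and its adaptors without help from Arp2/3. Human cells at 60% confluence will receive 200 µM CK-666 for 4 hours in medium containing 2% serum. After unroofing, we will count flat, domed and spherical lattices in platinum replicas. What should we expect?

The estimate assigns everything that survives a block to some other agent, so any leak inflates that agent's share. CK-666 corresponds to the missing polymerase or the retinal drugs, and surviving branched actin to the unexpected protein or persistent signal. Flat lattices may increase somewhat, but expect more curved ones than thorough inhibition would leave, overstating what the coat achieves alone.

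Analogy cannot tell us when this drug falls short. It is an observed property of CK-666 that abundant branched actin persists in 2–10% serum, so even 2% is too much.

For a better estimate, keep cells in 0.1% serum for about 18 hours and throughout the 4 hours with 200 µM drug. Run vehicle controls through the same media, since starvation itself modestly increases flat lattices. Now expect more and larger flat lattices, and fewer curved ones. Before interpreting those that remain, score contact with branched networks in the micrographs. Controls should retain them, while most treated lattices should have only unbranched filaments nearby, or none.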